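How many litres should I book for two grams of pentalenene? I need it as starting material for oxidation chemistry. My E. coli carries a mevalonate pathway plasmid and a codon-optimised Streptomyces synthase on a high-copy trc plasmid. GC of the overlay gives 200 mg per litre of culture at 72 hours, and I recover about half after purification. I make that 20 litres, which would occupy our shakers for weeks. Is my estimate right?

The arithmetic is right, but rebuild the strain before booking. Your estimate treats the titre as fixed, when trc may be supplying too little synthase even from an optimised gene at high copy. The FPP it fails to consume also inhibits mevalonate kinase upstream.

Clone the synthase alone under T7 on a ColE1-type plasmid and use a DE3 host, which supplies the necessary polymerase. Have the pathway to FPP on p15A under a moderate promoter such as lacUV5. Simply adding IPTG is no substitute, because it induces both plasmids.

Run a small pilot beside the trc version, with identical host and upstream plasmid, at a few IPTG levels. Measure at 24, 48 and 72 hours, correcting for lost overlay solvent. Then calculate:

Culture volume = required mass ÷ (titre × fractional recovery).

For this bacterial enzyme, about three times the titre is a reasonable hope, which would bring you down to roughly seven litres. The evidence is narrow and some synthases barely respond, so make the booking from your pilot measurement.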